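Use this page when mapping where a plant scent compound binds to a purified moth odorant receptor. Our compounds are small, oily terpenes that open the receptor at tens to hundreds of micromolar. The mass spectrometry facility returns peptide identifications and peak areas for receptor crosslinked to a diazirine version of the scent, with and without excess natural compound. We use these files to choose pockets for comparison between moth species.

1. Keep every confident adduct on the list, even if a 100-fold excess of scent leaves it intact. A tighter-binding probe, or a cavity that holds both molecules, can defeat competition at a real site. Mark such sites unresolved, and mark coverage gaps untested.
2. Run a probe series spanning its active range. Divide each modified peptide's area by its modified plus unmodified area. Look for early saturation, since signal size alone reflects local reactivity too.
3. Repeat the competition in replicate with minimal probe, which gives the scent its best chance.
4. Give top priority to protected sites that label at low concentration. Reproducible unprotected sites that label there come next, and advance when a structure, simulation or recording supports them. Sites that never plateau come last, as they may be nonspecific.
5. Model scent and probe in the open receptor before comparing species, because the pocket may be two helical turns from the crosslink.
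6. Test lining mutants for baseline function and scent response. Revisit the unresolved sites if a response persists.
7. Verify that any established pocket is retained, because the evidence for missed sites is slim and comes from another protein.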